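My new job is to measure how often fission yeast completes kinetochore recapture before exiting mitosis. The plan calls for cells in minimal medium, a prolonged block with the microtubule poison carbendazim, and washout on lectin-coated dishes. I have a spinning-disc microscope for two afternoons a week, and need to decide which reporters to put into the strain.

My first thought is cyclin B, Cdc13, since its loss is easy to see. But I would be inferring that a task was finished from the fact that the cell moved on. If the stop signal shrinks as the task nears completion, the final stretch is when it is least able to hold, and some cells may leave early.

The task here is recapture, and the stop signal comes from kinetochores still waiting. Any early leaver would enter my table as a success, making recapture look more reliable than it is.

There is a concrete reason to suspect this. In budding yeast washed out of a long nocodazole arrest, loss of the cyclin Clb2 does not demonstrate checkpoint satisfaction. More than half of the cells that fully degrade it can start with Mad2 still localized, probably because fluctuations overcome the weakening arrest. I can't transfer that proportion to another yeast and another drug, so I need to measure it.

I'll tag Mad2 and Cdc13 in different colours and collect stacks spanning the nucleus, beginning before the block. Interphase cells will provide a baseline, though I'll need kinetochore and spindle-pole markers to count only kinetochore foci, since Mad2 also sits at the nuclear envelope and, after attachment, on the spindle and its poles. At the start of each sustained Cdc13 decline, I'll score a remaining focus as slippage and its absence as satisfaction, and try several thresholds. Because Mad2 is only a proxy for attachment, I'll also follow a marked chromosome to see whether segregation errors support the scoring.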